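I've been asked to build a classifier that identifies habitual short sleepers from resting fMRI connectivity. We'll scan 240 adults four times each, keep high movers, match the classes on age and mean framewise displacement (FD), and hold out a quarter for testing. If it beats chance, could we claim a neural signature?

One matching variable is an entire time course reduced to its average. Equal averages can conceal different patterns, and any measurement sensitive to pattern remains confounded.

Here, one class might jitter while the other occasionally jerks. My classifier could learn the resulting artefacts, which would also be present in the held-out set. I can't predict how much accuracy they would supply, but I could mistake it for biology.

Mean FD captures only part of motion, since spikiness, spectrum and autocorrelation also vary between people. I'll compute those features alongside magnitude, average across runs, standardize, and compare the classes on their principal components. I'll regress about five components out of connectivity, fitting on training data only, and add more until a permutation test finds that motion features no longer predict the residuals. Accuracy that survives can be called robust to measured motion.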